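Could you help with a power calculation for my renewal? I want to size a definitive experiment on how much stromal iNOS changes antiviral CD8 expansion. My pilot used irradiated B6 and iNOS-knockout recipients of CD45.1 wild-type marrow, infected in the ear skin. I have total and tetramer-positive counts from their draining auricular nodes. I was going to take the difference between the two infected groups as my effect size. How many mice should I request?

A node's tetramer count depends on how many precursors it recruited as well as how often they divided. Irradiated iNOS-knockout recipients can fail to trap lymphocytes, even though intact knockouts swell normally. Your effect size could therefore have the wrong sign, and more mice would only measure that error more precisely. The evidence is slim, so test it in your colony before calculating.

1. Repeat the pilot with infected and uninfected animals for both chimeras and both unirradiated genotypes. Collect the same nodes before effectors leave.
2. For each group, calculate swelling as exp(mean ln infected count − mean ln uninfected count), using total cells and then bystander lymphocytes.
3. Compare groups through the group-by-infection interaction on log counts, with confidence intervals.
4. If swelling is comparable and the tetramer effect agrees with intact mice, calculate power from the log-scale variance and the smallest worthwhile difference.
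5. If knockout recipients stay near one while controls enlarge, describe the stromal effect as unresolved. Percentages will not rescue it, so budget for piloting stromal conditional deletion without irradiation.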